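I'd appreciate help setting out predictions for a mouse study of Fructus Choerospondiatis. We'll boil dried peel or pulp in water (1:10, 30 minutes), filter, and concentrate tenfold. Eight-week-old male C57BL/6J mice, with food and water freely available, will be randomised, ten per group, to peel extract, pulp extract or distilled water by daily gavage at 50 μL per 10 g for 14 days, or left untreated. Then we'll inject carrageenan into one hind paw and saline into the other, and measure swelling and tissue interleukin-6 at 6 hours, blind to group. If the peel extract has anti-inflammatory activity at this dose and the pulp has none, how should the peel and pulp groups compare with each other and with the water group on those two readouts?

Let's put the dose on the board first. A 1:10 decoction concentrated tenfold gives roughly 1 g of starting material per mL, and we give 5 mL/kg, so each mouse gets roughly 5 g/kg of crude material daily in an ordinary gavage volume. At six hours, carrageenan should have produced clear swelling and raised local interleukin-6, so we have room to see suppression. For each mouse, we subtract the saline paw's swelling from the carrageenan paw's.

Could two weeks of dosing shift the baseline? The water group matches the handling and volume, and the untreated group shows whether gavage itself matters. The extracts could still affect appetite, since they are acidic and the peel is likely to be rich in tannins. To blunt inflammation appreciably, though, we would need sustained underfeeding or dehydration. With about 0.125 mL a day for a 25 g mouse, delivered past the taste buds, and free access to food and water, that is unlikely. The weights we take for dosing would also reveal it.

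So, under your assumption, we expect the peel group to have less swelling and lower interleukin-6 in the carrageenan paw than both the pulp and water groups. Pulp should be about the same as water on both readouts, and water should be close to untreated. Saline paws should stay low throughout. Peel will probably reduce the response only partly, leaving values above those of the saline paws, and the two readouts need not fall by the same percentage.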